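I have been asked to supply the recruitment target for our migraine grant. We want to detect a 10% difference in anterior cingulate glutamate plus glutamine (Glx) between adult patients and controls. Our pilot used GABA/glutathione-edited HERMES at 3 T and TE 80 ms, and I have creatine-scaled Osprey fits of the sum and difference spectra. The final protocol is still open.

For 80% power at two-sided α = 0.05, I need about 16 × (CV/d)² people per group. Here d is 10, and CV is the between-subject SD as a percentage of the mean. Because CV is squared, my choice of spectrum matters greatly.

The sum tempts me because it uses every transient without subtraction. Yet the GABA difference spectrum uses them all too, and its Glx usually varies less in adults. Rough cingulate CVs of 22% for the sum, 14% for the difference and 7% for short-TE PRESS imply about 78, 32 and 8 people per group.

Could I just convert HERMES values to the PRESS scale? No, because multiplying changes neither CV nor rank, and neither spectrum reliably orders people as PRESS does. Sum Glx can also track linewidth, so spectral quality could mimic a migraine effect.

I will request same-voxel PRESS as the primary measure and pilot it before fixing recruitment. Results differ between labs, so I will also calculate our own CVs and linewidth correlations for each measure.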